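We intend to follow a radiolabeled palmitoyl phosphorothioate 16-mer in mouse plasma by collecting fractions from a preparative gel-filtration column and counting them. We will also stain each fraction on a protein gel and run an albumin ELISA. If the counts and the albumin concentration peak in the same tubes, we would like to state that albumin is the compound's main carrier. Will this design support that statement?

A quick reading would credit albumin with counts that may sit on another protein in the same tubes. Your ELISA and gel locate albumin, but cannot show what holds the label. Such conjugates can remain mainly at 60–80 kDa even in albumin-knockout mouse plasma.

Add a comparison that removes albumin. Fractionate normal and verified albumin-free plasma in the same session, with free conjugate and unconjugated oligonucleotide as controls. If the counts move to lipoprotein or free-probe fractions, restore albumin. Their return would support your statement.

If they stay put and are separate from free probe, other carriers can generate the peak, though albumin may still contribute normally. Histidine-rich glycoprotein and transferrin are possibilities. Measure their affinities alongside those of albumin and lipoproteins, with and without palmitate. Rank them roughly by binding-site concentration divided by Kd, remembering that most other proteins are about doubled in knockout plasma. Then deplete and restore the best candidates.

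With the present design, claim a 60–80 kDa complex, and add the removal experiment before naming albumin.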